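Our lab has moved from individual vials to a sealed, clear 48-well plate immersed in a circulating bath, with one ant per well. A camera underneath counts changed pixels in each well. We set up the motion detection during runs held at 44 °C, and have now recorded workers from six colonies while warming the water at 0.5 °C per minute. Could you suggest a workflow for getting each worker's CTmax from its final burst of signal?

Start by treating the ramp as a new assay that needs its own validation. A submerged plate shares the weakness of submerged vials, because a passing bubble changes pixels just as an ant does. Your cutoff may miss twitches and finish early at 44 °C, yet admit artifacts after coma during warming. Overestimation is therefore the likelier outcome, and at your rate every two minutes of delay adds a degree.

1. Ramp a plate of dead ants, check whether noise climbs, and adopt the maximum binned signal as the cutoff.
2. Pool counts into 15-second bins, subtract the cutoff, and floor the results at zero.
3. Plot each well against measured temperature. View isolated late bursts, particularly those shared by neighbouring wells.
4. Have someone score workers from every colony in both assay types. Subtract their endpoints from the camera's, and test for method and method-by-colony effects in each assay.

The fourth step decides the matter. The artifact explanation is plausible but unproven, and no offset can be borrowed from another instrument.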